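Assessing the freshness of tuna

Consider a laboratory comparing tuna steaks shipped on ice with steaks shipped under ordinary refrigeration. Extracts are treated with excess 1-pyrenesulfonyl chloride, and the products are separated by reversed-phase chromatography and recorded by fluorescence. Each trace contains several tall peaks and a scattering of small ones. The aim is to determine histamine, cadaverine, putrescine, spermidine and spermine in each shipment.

The usual practice is to assign one peak to each amine and disregard the rest, but here that can discard much of the histamine signal. Although the four linear amines give one peak apiece, completely labelled histamine can give three, all with the same doubly labelled mass and excimer fluorescence. Two come early and resemble impurities. The third closely follows cadaverine and can inflate its area.

Because this pattern rests on limited evidence, establish it locally. Chromatograph every amine by itself and examine the whole gradient against a reagent blank. A true histamine peak grows with concentration and emits near 486 nm on excitation at 350 nm. Ultraviolet detection may miss one. Mass spectrometry, if available, should show m/z near 640 for each.

Separate cadaverine from its neighbour to a resolution of 1.5 or better. Then use the sum of the confirmed histamine areas for both calibration and samples, which guards against shifts in their proportions.

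Finally, if spiked tuna and pure standards give different slopes, make standard additions before extraction and take intercept divided by slope. Verify recovery with separate spikes.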